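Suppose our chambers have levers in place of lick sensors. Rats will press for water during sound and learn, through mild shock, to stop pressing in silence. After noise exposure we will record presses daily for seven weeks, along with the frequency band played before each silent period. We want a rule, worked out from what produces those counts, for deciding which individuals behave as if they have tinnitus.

Begin with two things that could raise responding in silence: hearing a phantom sound, and losing the trained habit of stopping. As rough bookkeeping:

Later count = baseline count + change due to time and testing + change due to exposure.

A baseline cutoff isolates the last term only if the middle one is small. Shams lack the last term, so they reveal the middle one, provided their shock schedule and timetable match.

Removing shock to protect the exposure effect does not guarantee a small middle term. In spaced, shock-free licking tests, even shams exceed the cutoff, on evidence from few animals. Missing shock or missing practice could be responsible. With daily, mild, capped, intermittent shock, shams stay suppressed and many exposed rats keep responding. This is established for licking in adult males exposed awake in both ears, so your shams must check the transfer to levers.

The steps follow, with amounts borrowed from licking.

1. Randomly mix 200 sound trials over five bands with 50 silent trials, each 8 seconds long. Reward every third response during sound only.
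2. Use the lowest 1-second shock that interrupts responding, typically 0.25–0.75 mA for licking, sparing the first 2 seconds of silence.
3. From final training onward, shock at most half of silent responses, up to ten per session, in exposed rats and shams alike.
4. Score by preceding band, dropping response-free runs that begin with a sound trial, since inactivity imitates suppression.
5. Set the cutoff over four baseline sessions. For licks it is an average of one per silent trial in every band; check whether that suits presses.
6. Classify after behavior stabilizes, which for licking means weeks five to seven.
7. Verify unchanged responding during sound and recovered hearing. Check that negatives can still respond three hours after salicylate (350 mg/kg intraperitoneally), with a saline control. This cannot exclude weaker tinnitus masked by relearning.

Keep the capped shock, and call a rat positive when any band consistently exceeds the cutoff. If shams exceed it too, use their time-matched range instead.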